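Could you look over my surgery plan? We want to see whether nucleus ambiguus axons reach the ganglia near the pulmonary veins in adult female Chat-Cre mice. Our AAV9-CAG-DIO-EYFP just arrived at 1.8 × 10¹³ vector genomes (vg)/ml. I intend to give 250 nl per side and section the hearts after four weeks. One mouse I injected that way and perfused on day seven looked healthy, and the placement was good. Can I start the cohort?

Labeled terminals appear as reporter made in the medulla gradually fills the vagal axons, which takes three to four weeks. Sudden toxicity has been reported two to three weeks after AAV injection into this ventrolateral region, so your day-seven mouse was collected too early to reveal it.

I would reduce the dose first. Multiplying titer by nanoliters by 10⁻⁶, you plan 4.5 × 10⁹ vg per side, about fifteen times what tracing needs.

Mix 1 µl of virus with 9 µl of cold sterile PBS to reach 1.8 × 10¹² vg/ml. On the right side, make three 50 nl injections spaced about 300 µm along the nucleus, pausing five minutes before each withdrawal. That totals 2.7 × 10⁸ vg.

This dose rests on experience rather than a measured threshold, so keep a small group for the full month first. Agree on humane endpoints, record weight, breathing and activity daily, and go lower if they sicken late.

Immunostain the sections for EYFP and PGP9.5. If fibers look dim, optimize that staining and quench with 0.1% Sudan Black before raising the titer.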